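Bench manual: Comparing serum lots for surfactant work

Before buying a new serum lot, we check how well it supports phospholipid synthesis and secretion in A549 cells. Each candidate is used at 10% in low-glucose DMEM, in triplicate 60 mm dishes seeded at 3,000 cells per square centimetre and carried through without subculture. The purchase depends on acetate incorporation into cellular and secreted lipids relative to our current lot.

1. End the cultures on day 7, following two days of serum-free labelling. Protein-normalised secretion is highest at approximately this age, so longer incubation sacrifices signal.
2. Take an additional set on day 4 if phosphatidylglycerol will decide the purchase. Its synthesis keeps dropping and is barely measurable at 25 days.
3. Rank lots by total secreted lipid counts divided by cell protein. Give no credit or extra time for a growth plateau, fat droplets or recovering surfactant protein A, because ageing dishes show all three while losing metabolic activity and viability.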